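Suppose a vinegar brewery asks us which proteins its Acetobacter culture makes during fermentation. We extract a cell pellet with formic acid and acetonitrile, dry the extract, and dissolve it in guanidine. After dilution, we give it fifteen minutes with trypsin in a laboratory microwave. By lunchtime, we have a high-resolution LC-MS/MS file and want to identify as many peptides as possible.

Start by allowing five missed cleavages and peptides up to 6,000 Da. Such brief digestion can leave most peptides partly cut, and a search allowing only two misses never scores the heavily miscleaved ones, so its results cannot reveal them. Expect two to three times as many peptides at 1% false discovery rate. That estimate rests on limited evidence, so check it. Plot every fragmented precursor's mass, M = z × (m/z − 1.0073), looking for a large share above 3,000 Da. Then search limits from two through five, continuing if counts climb, and keep the smallest near the plateau.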